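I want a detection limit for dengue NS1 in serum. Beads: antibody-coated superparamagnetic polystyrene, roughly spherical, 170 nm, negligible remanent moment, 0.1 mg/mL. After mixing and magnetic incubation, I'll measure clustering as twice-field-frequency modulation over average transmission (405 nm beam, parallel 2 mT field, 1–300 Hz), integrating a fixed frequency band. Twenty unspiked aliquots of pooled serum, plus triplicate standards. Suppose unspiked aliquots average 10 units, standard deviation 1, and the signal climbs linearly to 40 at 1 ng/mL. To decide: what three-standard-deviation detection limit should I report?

Your slope is 30 units per ng/mL, and the threshold is 13 units, so the question is whether anything makes that interpolation misleading.

I would first consider whether the readout field creates its own signal. Nearly spherical beads with negligible remanence experience little torque and change transmission very little when they turn. Temporary chains could modulate the light, but at 2 mT, assuming a susceptibility of order one, the attraction between touching beads is roughly kT or less. At about 2 × 10¹⁰ beads per mL, they are also some 3 to 4 µm apart, or twenty diameters. Chaining should therefore be slight. Any residual contribution, along with nonspecific clusters from magnetic incubation, is already included in your serum blanks' mean and scatter. It would have to differ between blanks and standards by about a unit to matter, and identical handling gives little reason for that.

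Next, could the beads run out? They are at roughly 35 pM, while 1 ng/mL NS1 is about 3 pM as hexamer, before any dilution on mixing. With around ten beads per antigen and many antibodies per bead, you are far from saturation or a hook effect, consistent with your linear response. Near the threshold there is about one hexamer per hundred beads, still an enormous number of potential clusters in the beam. Dimers of this size should have rotational relaxation frequencies of roughly ten to a few tens of hertz in serum, comfortably within your sweep, and using one pool keeps viscosity constant.

Report a detection limit of 0.1 ng/mL NS1, calculated as 3 × 1 divided by 30 and corresponding to a signal of 13 units. State that it is the blank-plus-three-standard-deviations limit in spiked pooled serum under this protocol.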